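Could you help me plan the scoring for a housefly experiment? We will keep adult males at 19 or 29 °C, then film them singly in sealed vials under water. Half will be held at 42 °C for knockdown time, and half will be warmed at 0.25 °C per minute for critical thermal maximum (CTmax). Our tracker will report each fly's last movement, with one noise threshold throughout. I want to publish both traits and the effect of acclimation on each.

Plan two separate checks against a human observer. In this setup, automated last movement comes up to about half an hour early under constant heat, yet the same threshold gives a higher CTmax than manual scoring on ramps. The causes aren't established. A correction taken from your 42 °C runs would push CTmax further the wrong way.

1. Sum activity in 15-second bins, subtract the maximum signal from motionless flies, and set negatives to zero.
2. Hand-score some tracked videos from all four combinations of assay and acclimation.
3. Within each assay, calculate automated minus manual values. Test for a method effect and a method-by-acclimation interaction.
4. Plot ramp activity against temperature, and watch any endpoint that falls well after activity collapses. At your rate, eight minutes late adds 2 °C.
5. On ramps, also score the last midline crossing, with one definition for observer and tracker. Validate it and report non-crossers. Modest evidence indicates that it catches acclimation effects that last movement misses.

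Then decide for each assay. If the methods agree, publish the automated values. If the offset is steady, report it and compare groups within that assay only. If it depends on acclimation, score by hand.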